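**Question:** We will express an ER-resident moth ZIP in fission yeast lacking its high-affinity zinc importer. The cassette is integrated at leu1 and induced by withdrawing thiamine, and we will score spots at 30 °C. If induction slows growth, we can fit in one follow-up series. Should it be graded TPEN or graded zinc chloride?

**Best answer:** Uneven plasmid copy number would normally cloud a growth comparison, but integration takes care of that.

Your difficulty is that a single activity drains one pool while filling another. Slow growth cannot tell you which end is suffering, and a treatment that slows it further says little, because sick cells often tolerate any second insult badly.

The two ends here are the ER lumen and the cytosol. In uptake-deficient budding yeast, an ER/Golgi ZIP can impair growth, apparently through too much cytosolic zinc. The evidence covers one transporter, so in your organism this is only a suspicion. If it holds, the zinc series would give you sicker cells and no way to distinguish transport from expression toxicity.

Choose TPEN, which crosses membranes and could make the cells healthier, an outcome much harder to explain away. Spot the ZIP strain and an empty-cassette control on inducing plates with and without it. The budding yeast starting dose is 20 µM, so include that and several lower ones, and use a dose your control tolerates. Count it as rescue only if the ZIP strain outgrows its own untreated spots. That would be consistent with zinc transport into the cytosol, while no response would leave the question open.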